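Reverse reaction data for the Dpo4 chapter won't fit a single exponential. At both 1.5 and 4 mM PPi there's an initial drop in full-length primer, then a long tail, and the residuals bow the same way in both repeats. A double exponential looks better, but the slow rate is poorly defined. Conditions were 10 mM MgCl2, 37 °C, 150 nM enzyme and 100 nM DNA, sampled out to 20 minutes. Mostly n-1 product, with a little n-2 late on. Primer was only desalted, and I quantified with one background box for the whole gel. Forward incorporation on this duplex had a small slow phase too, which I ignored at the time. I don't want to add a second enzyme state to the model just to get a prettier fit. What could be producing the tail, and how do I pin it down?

My first suspect is the DNA, because a slow phase in both directions suggests a poorly annealed, damaged or unbound fraction. I'd work through these:

- Desalted primer contains synthesis failures and may anneal unevenly. PAGE-purify both strands, reanneal with 1.2-fold template, and check on a native gel. Both slow phases should shrink.
- Your enzyme excess is slim if the prep is partly inactive. Compare 150 and 600 nM. A larger fast phase implicates binding or active fraction.
- Released dNTP can be reincorporated, so the reaction stalls near equilibrium and drifts as n-2 forms. Lower the DNA fivefold or add apyrase, and look for more complete shortening.
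- Magnesium pyrophosphate can precipitate over 20 minutes, especially at 4 mM. Spin a mock reaction, and reduce the Mg if it pellets.

Before any bench work, requantify with lane-specific backgrounds, using full-length over total lane signal and accounting for n-1 present at time zero. Fit with a floating endpoint, since forcing it to zero can bow the residuals.

Then run the enzyme and apyrase comparisons on purified duplex, extending to 60 minutes to define the tail. If it survives, a second state is reasonable, particularly as Dpo4 can bind DNA in more than one register. Report the fast rate and both amplitudes, with only a bound on the slow rate if necessary.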